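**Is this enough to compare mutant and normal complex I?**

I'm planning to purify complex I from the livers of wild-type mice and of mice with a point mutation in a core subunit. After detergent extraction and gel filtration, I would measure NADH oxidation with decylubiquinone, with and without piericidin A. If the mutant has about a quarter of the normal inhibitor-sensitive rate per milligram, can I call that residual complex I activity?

Rates like these arise when complex I takes electrons from NADH at its flavin and passes them along its iron–sulfur clusters to decylubiquinone. You see NADH absorbance fall. Piericidin blocks the quinone site, so the difference between the uninhibited and inhibited slopes measures turnover through that site.

NADH becomes misleading when a preparation also contains the alternative dehydrogenase NDH2. In the yeast Yarrowia lipolytica, that enzyme can co-purify with complex I and make an inactive mutant look active and piericidin-resistant. This is why deamino-NADH, which NDH2 uses poorly, is the default donor there.

Your enzyme comes from mice, and mammals lack NDH2. There is none to carry over, whichever way you purify the complex, so ordinary NADH is the right donor.

Run the assay as planned. Subtract each preparation's inhibited rate from its uninhibited rate, express the result per milligram, and divide the mutant value by the wild-type value. If the ratio is a quarter, report that the mutant retains about 25% of normal complex I activity.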